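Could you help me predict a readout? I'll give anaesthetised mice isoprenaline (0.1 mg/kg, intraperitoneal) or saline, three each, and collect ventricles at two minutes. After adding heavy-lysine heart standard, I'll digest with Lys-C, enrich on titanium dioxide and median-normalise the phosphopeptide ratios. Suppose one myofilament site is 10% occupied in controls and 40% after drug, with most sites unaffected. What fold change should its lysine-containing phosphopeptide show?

Heavy-lysine quantification with median normalisation was developed largely in cultured cells. It relies on peptides carrying a label, a measurable heavy counterpart, and a mostly unchanged background. This heart experiment fits those requirements: the peptide contains lysine, the standard is heart tissue, and most sites are unaffected. The standard's own occupancy cancels when treated and control ratios are divided, provided its phosphopeptide is detectable. Digestion and enrichment losses are shared by the light and heavy forms.

Reading the ratio as phosphorylation also assumes constant protein abundance. Isoprenaline can remodel the heart over days, but myofilament proteins turn over far too slowly for their amounts to change appreciably in two minutes. Even a 10% change would only move a fourfold result to 3.6 or 4.4.

A neighbouring site on the same peptide could divert signal into a doubly phosphorylated form, but nothing stated indicates one, and this matters only if that site also changes or is coupled to the first.

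The phosphopeptide should therefore rise about fourfold, from 40% divided by 10%, giving a log2 change of about +2 relative to saline. Median normalisation should leave that essentially intact.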